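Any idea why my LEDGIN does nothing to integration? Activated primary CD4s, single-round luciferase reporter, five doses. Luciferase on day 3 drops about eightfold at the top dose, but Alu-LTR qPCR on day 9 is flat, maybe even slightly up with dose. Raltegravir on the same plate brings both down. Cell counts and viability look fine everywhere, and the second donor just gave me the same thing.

My best bet is that the LEDGIN is working and your day 9 measurement is hiding it. An eightfold luciferase drop with healthy cells suggests real activity, and raltegravir shows that the PCR can detect a block. I'd consider these causes, in order:

1. The two time points may reflect different populations. In dividing primary T cells, cells expressing viral genes appear to be outgrown, even when the reporter lacks Env, Vpr and Nef. LEDGINs shift residual integration toward less active chromatin, leaving quieter proviruses whose host cells persist. The control therefore loses proviruses faster, which can erase or reverse an early difference within a week while counts and viability look normal. Measure integration around day 3 instead.

2. The drug may be mainly reducing expression per provirus at these doses. Retargeting can lower luciferase with little change in copy number, and blocking integration generally takes much more LEDGIN than disrupting virion maturation does. Extend the dose range if viability allows.

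3. Alu-LTR may be misreporting copy number, because its efficiency depends on the distance to the nearest Alu and you're changing the integration sites. I'd rank this lower, since moving out of Alu-rich genes should reduce the signal. Include a no-Alu-primer control to check for background from unintegrated DNA.

Repeat with vehicle, your dose series and raltegravir, measuring protein-normalised luciferase and nested Alu-LTR, normalised to RPP30, from the same cultures on days 3 and 7. Fit the dose-response to day 3 copies relative to vehicle. Total vector DNA won't do that early, because it also counts unintegrated forms.

Selection isn't a certainty, so check it by dividing day 7 copies by day 3 copies at each dose. If that retention rises with dose, your late counts describe persisting proviruses and understate the block. Equal copies throughout with less luciferase supports quieter proviruses alone. Day 3 may already include some selection, so add days 2 and 4 if you need a precise IC50. Save extra pellets for integration site sequencing, which would test retargeting directly if the time course is ambiguous.

Meanwhile, you can run total vector DNA, normalised to RPP30, on your existing day 9 samples, when most unintegrated DNA should have diluted out. If that falls with dose, suspect the Alu assay. If it's also flat, you still need the early harvest, since selection affects both assays.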